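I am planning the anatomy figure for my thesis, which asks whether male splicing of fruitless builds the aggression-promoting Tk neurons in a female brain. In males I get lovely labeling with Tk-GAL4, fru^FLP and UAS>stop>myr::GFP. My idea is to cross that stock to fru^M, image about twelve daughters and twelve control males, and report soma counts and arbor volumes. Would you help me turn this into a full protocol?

The most important change is to the chromosome opposite fru^M. Your daughters would be fru^M/fru^FLP, and that knock-in is hypomorphic, equivalent to neither a wild-type allele nor a null. A low count in those flies would be hard to interpret.

Simply removing fru^FLP is not enough. One copy of fru^M specifies these neurons incompletely over a wild-type allele, but fully over the fru^4-40 deficiency. The number of FruM-producing copies is the same, and the mechanism is unknown.

1. Rebuild the labeling stock with Otd-nls:FLPo, a brain-restricted recombinase outside fru. Introduce fru^4-40, recombining it with any transgene on the third chromosome.
2. Cross this stock to fru^M and collect fru^M/fru^4-40 daughters. These test sufficiency.
3. With the same labeling transgenes, raise +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves. Include females lacking fru^M as the negative control and fru^F/fru^4-40 males to test necessity.
4. If you want fru^M/+ females in the figure, give them their own column and use a pilot to learn how far short they fall.
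5. Stain for GFP, FruM and a neuropil marker. The recombinase no longer selects fru cells, so identify them by FruM and their projections. Males should have roughly five or six per hemibrain. Log dim somata too, because a neuron can lose its label and still be present.
6. Compare counts across complete genotypes by ANOVA and Tukey's test.
7. Trace the neurons, register them to a standard brain, and compare the volumes of the main projections.

If heterozygotes fall short and the deficiency females match males, the allele combination is the likely explanation. If both fall short, a doublesex contribution is more plausible. Keep your thesis claim to the anatomy of this cell class, since dsx-dependent populations such as P1 are not masculinized even over the deficiency.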